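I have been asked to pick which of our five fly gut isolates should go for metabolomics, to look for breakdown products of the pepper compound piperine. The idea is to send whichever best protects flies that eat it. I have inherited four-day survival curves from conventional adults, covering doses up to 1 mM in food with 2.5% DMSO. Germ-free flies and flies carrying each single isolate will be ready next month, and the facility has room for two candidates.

Most people would first repeat the old recipe for comparability, perhaps adding plain food as a control. But 2.5% DMSO alone can kill germ-free adults even when conventional ones do fine. An isolate that merely helped flies tolerate solvent would then look like a piperine degrader, and I would send the wrong samples. Plain food would expose the trouble without giving me back a usable dose-response curve.

So I will design around 0.25% DMSO from the outset. Stock concentration is the final dose divided by 0.0025, making my top stock 400 mM, added at 250 µL per 100 mL of food. I need to see it dissolve completely before filter sterilizing, or the filter will remove part of the dose. If it will not dissolve, I can lower the top dose, disperse piperine directly in food, or validate another vehicle. More DMSO would need its own germ-free test first.

Next comes a pilot of vehicle against solvent-free food in germ-free flies, on our diet, for all four days. The support for 0.25% comes from one strain and sets no safe threshold, so I need this check. I will score the sexes separately, since lethal doses can differ about twofold either way.

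In the screen, every dose and group gets the same solvent level, including a fresh conventional run. Every group, each of the five isolates included, also gets its own vehicle and solvent-free vials. Recolonized flies can fare worse on vehicle than germ-free ones, so I cannot assume that bacteria restore tolerance.

I will read those controls first. If vehicle survival lags anywhere, I reduce the solvent and repeat. Otherwise, I measure piperine's effect against each group's own vehicle and rank isolates by how much they shrink that effect relative to germ-free flies. The best two go forward, and metabolomics can address whether protection involves breakdown.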